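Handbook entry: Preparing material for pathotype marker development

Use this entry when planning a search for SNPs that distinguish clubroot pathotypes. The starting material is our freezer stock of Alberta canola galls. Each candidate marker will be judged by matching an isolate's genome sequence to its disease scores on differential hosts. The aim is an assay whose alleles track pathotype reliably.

1. Propagate the frozen stock on susceptible canola in a chamber, because this procedure needs fresh galls. Harvest at five weeks and keep parental DNA.
2. Release host cells with cellulase and pectolyase. Bulk gall extracts can combine races and blur the link between allele and pathotype, while lone spores can fail to infect most of the time.
3. Pick intact spore-filled cells individually. Each likely holds one predominant genotype.
4. Wash each through clean water drops until no free spores show, to avoid carrying over spores from other cells.
5. Vortex each with beads to free its spores, and inoculate one pot per cell. Expect about nine in ten to establish, usually nearly pure even from very mixed galls.
6. After five weeks, screen at markers with both alleles in the parent, since an occasional isolate remains mixed. Sequence purified spores to about 40× without filtering out mixed calls.
7. Pathotype several isolates per gall, as they can differ. Admit those with about 1% mixed calls or less to the marker search, and re-isolate the others.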